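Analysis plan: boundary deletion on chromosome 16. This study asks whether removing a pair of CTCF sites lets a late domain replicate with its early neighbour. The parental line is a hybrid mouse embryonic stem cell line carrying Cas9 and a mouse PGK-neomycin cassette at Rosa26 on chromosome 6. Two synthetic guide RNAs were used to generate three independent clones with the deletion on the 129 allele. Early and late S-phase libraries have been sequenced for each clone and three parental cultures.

The clones will be compared with their parent by standard allele-specific analysis. A retained mouse PGK cassette is a concern when it lies in the domain being measured, where it can advance replication locally. This cassette is on another chromosome and is shared by parent and clones, so it needs no replacement, excision or additional control.

Reads will be assigned to alleles using strain variants and normalized for library size. Timing will be calculated as log2(early/late) in 50-kb bins, with the deleted interval masked in every sample. To allow for natural differences between homologs, the effect will be defined as (129 allele − homolog) in deletion clones minus (129 allele − homolog) in parental cells.

The primary outcome will be the mean effect across the late domain, with a confidence interval based on biological replicates. Individual bins will also be tested, with correction for multiple comparisons. A consistent positive value will be attributed to the deletion. A null result in very late bins will be checked by multi-fraction Repli-seq.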